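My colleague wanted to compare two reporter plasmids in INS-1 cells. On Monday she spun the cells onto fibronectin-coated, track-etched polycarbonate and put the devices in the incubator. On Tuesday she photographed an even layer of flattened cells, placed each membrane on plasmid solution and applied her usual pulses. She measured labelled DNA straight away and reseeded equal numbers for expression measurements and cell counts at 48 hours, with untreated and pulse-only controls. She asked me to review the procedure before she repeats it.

Keep the fibronectin membranes and repeat the experiment as planned. The surface becomes a serious concern when suspended cells are spun down and pulsed within minutes. They then have very little time to adhere and probably seal poorly over the pores. Under those conditions, bare, polyvinylpyrrolidone-coated and even fibronectin-coated polycarbonate can deliver little plasmid, and a thin alumina coating helps greatly.

Her cells, however, stayed on the membrane from Monday to Tuesday, and the photographs show that they had attached and spread before pulsing. Fibronectin is an established choice for cells cultured on the membrane for hours. Its weak performance immediately after a spin gives her no reason to recoat these devices.

The rest of the procedure is sound. The immediate label measurement reports delivery, the later measurement reports expression, and the absolute counts reveal losses that a viability stain would miss. She should use matched plasmid doses and the same culture time for both reporters, repeat on independent days, and compare the results in the usual way.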